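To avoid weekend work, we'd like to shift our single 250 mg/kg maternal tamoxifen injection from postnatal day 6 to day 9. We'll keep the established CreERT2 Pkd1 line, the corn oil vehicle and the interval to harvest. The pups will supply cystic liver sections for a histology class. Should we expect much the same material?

Changing the age while keeping the dose can change how well an induction works. In kidney, measured Pkd1 deletion sinks from about 30% at day 2 to around 1% after the first week, for unknown reasons. A kidney project would need the locus measured for each day, with a calibrated junction assay to avoid undercounting from excised circles.

For that to spoil your plan, later dosing would have to leave you short of cysts in the organ you collect. Yours is liver, where cyst formation in this model doesn't noticeably decline with induction between days 5 and 10. Both your days fall within that span. Expect broadly similar sections, inject on day 9, and harvest as usual.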